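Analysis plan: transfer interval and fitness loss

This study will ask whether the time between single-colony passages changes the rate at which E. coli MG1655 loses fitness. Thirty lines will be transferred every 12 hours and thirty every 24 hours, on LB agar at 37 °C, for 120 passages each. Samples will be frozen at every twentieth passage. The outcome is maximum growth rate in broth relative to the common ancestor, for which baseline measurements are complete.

The primary analysis will include only lines propagated from fully resuspended colonies. Repeatedly touching one region selects for its inhabitants, with centers giving slower, more stress-tolerant descendants than edges, and this could distort either arm. Because the magnitude is poorly established, any lines sampled regionally will be reported separately and tested against the ancestor for stress survival.

At the assigned age, operators will harvest the whole isolated colony nearest a premarked point, including its perimeter. They will vortex it to uniformity in 1 mL of sterile phosphate-buffered saline and promptly plate a validated dilution.

Viable cells per colony, N, will be determined periodically in each arm. Each line's fitness will be regressed on cumulative generations, at approximately log₂N per passage, and the slopes compared between arms. Older colonies undergo more doublings, so a steeper loss per passage would not itself demonstrate different selection.

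Residual selection will be assessed by simulating 120 cycles of growth to N from one random founder, with and without mutational effects on growth. Simulated and observed lines will be compared on mean fitness, variance and the proportion fitter than the ancestor.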